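Put 40% alkaline pyridine on yeast to recover the heme stuck to them, and the signal for reduced heme keeps climbing. You would credit the yeast with extra activity, but the solvent has probably damaged them and let reducing substances out. Whenever a treatment harms the cells, the harm can register as the very thing you're measuring.

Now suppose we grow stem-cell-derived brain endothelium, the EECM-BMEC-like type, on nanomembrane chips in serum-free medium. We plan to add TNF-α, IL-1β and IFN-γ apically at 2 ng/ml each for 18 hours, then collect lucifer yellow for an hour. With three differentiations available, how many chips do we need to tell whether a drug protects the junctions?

Before counting chips, ask who established that these cells tolerate that dose. An exposure beyond tolerance removes the cells on which the assay rests. Our cytokines correspond to the pyridine, and dye pouring through bare membrane to the inflated heme signal. We would overestimate junctional opening and might reject a good drug, however many replicates we ran. And while the yeast can be removed before more solvent goes in, our cells have to live through the whole treatment.

For reasons still unknown, these monolayers are injured far below customary nanogram doses. Overnight, about 10 pg/ml of each cytokine activates them, 25 disrupts most barriers, and 50 to 100 causes cell loss. So pilot 0, 1, 10, 25, 50 and 100 pg/ml, inspecting each whole membrane live by phase contrast. Then calculate your replicates from the scatter at a dose that opens the barrier and keeps the cells, probably near 25 pg/ml.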